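A worm physiologist would naturally assume that a normal calcium peak in muscle means normal input from the nerve. Yet mutants with badly reduced transmitter release can reach that peak, probably because their muscles respond more readily.

Likewise, yeast that must splice a reporter RNA to grow can form colonies despite a splicing defect that is obvious on a blot, because a little product is enough. By different routes, both outcomes survive a large loss upstream.

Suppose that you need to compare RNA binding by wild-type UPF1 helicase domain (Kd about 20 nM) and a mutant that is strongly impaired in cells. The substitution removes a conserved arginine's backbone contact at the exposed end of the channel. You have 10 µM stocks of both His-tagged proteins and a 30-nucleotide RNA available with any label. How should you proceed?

The open choice is how demanding to make the test, since a lenient one lets partial function pass as full. A pulldown band could mislead as the peak and the colonies do: with 1 µM protein and 2 µM sites, a tenfold affinity loss only moves binding from 98% to 85%.

One contact missing among many can leave recovery almost normal, whatever the cellular phenotype. Compensation and saturation are the probable reasons. Not every lab sees this, so check as follows.

1. Count the remaining contacts, and compare your concentrations with Kd before predicting any band.
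2. Titrate each protein from 1 nM to 2 µM against about 0.1 nM radiolabelled RNA in a gel shift.
3. Report fitted Kd values, and treat similar pulldown bands only as evidence that binding persists.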